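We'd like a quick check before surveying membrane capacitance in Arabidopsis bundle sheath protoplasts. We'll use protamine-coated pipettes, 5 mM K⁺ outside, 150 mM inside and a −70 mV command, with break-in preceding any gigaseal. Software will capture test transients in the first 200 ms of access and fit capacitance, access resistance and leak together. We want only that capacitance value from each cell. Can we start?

Leak would distort a simple capacitance estimate, but your fit includes it. The other question is whether a voltage borrowed from tightly sealed cells suits unsealed ones, since a fragile preparation can deteriorate while it waits. In these protoplasts, prolonged negative holding often causes an unexplained rise in inward current that ends in cell loss. Anyone needing minutes of recording should therefore hold at 0 mV during settling and between pulses.

For that loss to matter, though, you would have to need the cell later. Your measurement ends within 200 ms, and brief negative exposures are tolerated. A cell that fails afterwards cannot change a transient already saved. Go ahead at −70 mV.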